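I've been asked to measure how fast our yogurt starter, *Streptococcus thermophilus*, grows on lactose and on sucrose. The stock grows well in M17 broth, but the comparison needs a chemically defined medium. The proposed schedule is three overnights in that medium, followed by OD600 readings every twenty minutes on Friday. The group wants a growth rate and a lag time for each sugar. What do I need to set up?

I need Friday's cells to be genetically the strain in the freezer. Passage in defined medium can select mutants: in another streptococcus, a few cultures are enough to enrich mutations in *fabT*, which encodes the repressor of fatty acid synthesis. I don't know whether our starter and recipe behave that way, so I'll check. Smooth curves won't answer it, since such mutants can look normal.

First I'll run three lines in defined medium and three in M17. I'll Sanger-sequence *fabT* from the stock and from every line after passages one and three. The DNA must come from pellets of whole cultures, because a picked colony could miss a mixture.

I'll inspect the traces for double peaks and for the overlapping sequence that follows a frameshift. At a double peak, the mutant share is about mutant height/(mutant height + wild-type height).

If everything is clean, the proposed schedule is reasonable. If the stock or M17 lines contain mutants, I'll restart from a verified colony. If only the defined-medium lines do, my first attempt will be this:

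1. I'll grow three colonies separately overnight in M17.
2. I'll dilute each into fresh M17, grow it to an OD600 near 0.4, and freeze a reference pellet.
3. I'll wash twice in sugar-free defined medium, so that no sugar carries over, and inoculate each test sugar at about 0.05.
4. I'll let the cells adjust during the run, take the rate from the straight part of log OD against time, and give lag separately.
5. I'll add up log2(final OD/starting OD) over every defined-medium step to count generations. Going from 0.05 to 0.8 would make four.
6. I'll compare *fabT* from the whole endpoint cultures with the reference pellets.

Today I'll order primers and start the six lines, and I'll book the growth run for after the traces arrive.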